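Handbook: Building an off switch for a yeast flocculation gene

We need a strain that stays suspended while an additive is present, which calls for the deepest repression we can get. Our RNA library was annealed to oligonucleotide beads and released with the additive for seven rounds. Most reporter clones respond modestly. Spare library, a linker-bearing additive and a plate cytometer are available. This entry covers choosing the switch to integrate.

Add column SELEX before committing to a switch.

1. Select the starting library on additive-coupled resin for about ten rounds, eluting with free additive. Bead capture loses aptamers that fold up their docking sequence, possibly including your strongest repressor.
2. Measure hundreds of late-round clones individually in yeast, even from apparently inactive pools, because columns reward binding and switches will be rare.
3. Retransform outliers and integrate the best from either selection, ranked by normalised expression without additive divided by expression with it. Evidence that columns win is thin, so let this ranking decide.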